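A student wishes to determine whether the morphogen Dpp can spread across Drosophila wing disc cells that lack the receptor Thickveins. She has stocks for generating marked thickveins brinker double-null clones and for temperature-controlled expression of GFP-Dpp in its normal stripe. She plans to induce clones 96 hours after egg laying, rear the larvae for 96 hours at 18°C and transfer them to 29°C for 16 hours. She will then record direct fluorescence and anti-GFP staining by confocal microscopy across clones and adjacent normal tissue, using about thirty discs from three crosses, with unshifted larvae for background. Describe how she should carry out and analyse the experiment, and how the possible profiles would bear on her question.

The schedule must allow clones to grow and ligand to spread before pupariation. Development at 18°C runs at roughly half its 25°C rate, so larvae kept cool from egg laying reach late third instar around the end of the shift. Roughly five or six divisions give clones of 30 to 60 cells, about 15 to 25 μm across. Even if induction and GFP maturation consume six to eight hours, at least eight remain. At a rough effective diffusion coefficient of 0.1 μm² per second, spreading 50 μm takes three to four hours. The pulse is therefore sufficient, and it begins long after inherited receptor should have disappeared.

Removing brinker could alter ligand retention, for example through glypican levels. However, it chiefly prevents the repression of Dpp targets that would otherwise eliminate receptorless cells. To conceal a requirement for Thickveins, it would have to create an efficient new transport route, which is much less likely than a modest change in retention. Brinker-only clones could clarify any such change.

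Ligand could also travel around clones. This matters for patches much narrower than the gradient's decay length of roughly 20 μm, but broad clones should still reveal a block in their interiors.

She should proceed, keeping larvae at 18°C until the shift apart from the clone-inducing heat shock. She should image discs at fixed, unsaturated settings, select broad clones near but outside the stripe, and confirm in z-stacks that they remain in the epithelium. After subtracting unshifted background, she should compare profiles within and beyond clones with normal tissue equally far from the source, staining before permeabilisation to see extracellular ligand. Signal within clones and normal levels beyond them, the likeliest result, would show that spread does not require Thickveins. Empty interiors with distal shadows would support a requirement, while increased distal signal would suggest that the receptor normally restricts spread.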